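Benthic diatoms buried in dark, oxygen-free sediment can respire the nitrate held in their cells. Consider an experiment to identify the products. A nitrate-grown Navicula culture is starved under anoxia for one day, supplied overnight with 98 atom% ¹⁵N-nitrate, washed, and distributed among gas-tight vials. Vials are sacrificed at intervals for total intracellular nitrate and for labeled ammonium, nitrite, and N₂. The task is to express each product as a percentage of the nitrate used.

The calculation begins with the isotopic composition of the store itself. Some diatoms need more than two days to empty their reserves, and leftover nitrate dilutes the tracer. Comparing labeled products directly with total nitrate loss can therefore understate yields twofold or more.

Harvest at least three washed samples at time zero, extract them by freeze-thaw cycles, and allow for nitrate in adhering medium. Determine total nitrate with a NOx analyzer and ¹⁵N-nitrate by isotope ratio mass spectrometry after removing nitrite and converting the nitrate to N₂. Then apply two equations:

f = ¹⁵N-nitrate / total nitrate

Yield = increase in excess ¹⁵N in the product / (f × decrease in total stored nitrate)

For N₂, count excess mass 29 once and excess mass 30 twice. Only a deficit in the sum of corrected yields suggests another sink.

The equations assume constant f, so exclude uptake of external nitrate or measure f repeatedly. Because little is known about how labeling varies among strains, every batch needs its own determination.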